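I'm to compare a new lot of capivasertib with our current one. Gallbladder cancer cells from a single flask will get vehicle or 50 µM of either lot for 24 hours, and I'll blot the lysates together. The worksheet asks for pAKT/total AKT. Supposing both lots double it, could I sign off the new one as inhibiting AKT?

Passage differences would be the standard worry, but one flask supplies everything. What bothers me is scoring a response against a baseline that the treatment can also reach. Movement in the baseline then masquerades as signal. I remember that exon arrays can report false splicing just because the whole-gene change used for comparison is overestimated.

My baseline is total AKT, which a day at this dose can lower. Half as much AKT with unchanged pAKT gives a doubling, so I could be certifying a phosphorylation increase that never occurred, without having measured the kinase's output.

I'll quantify each band against actin, then against vehicle. The lot passes if loading is even and pS6 falls, with pPRAS40 agreeing. Diminished AKT won't fail it, and neither will steady AKT. First I'll run three pilots with the current lot, to set limits and learn whether pAKT rises here as it usually does.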